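An immunologist would naturally assume that two bacterial strains provoking equal cytokine release are equally stimulating. Yet macrophages may ingest more of one strain, and the larger internal dose probably conceals its weaker effect per bacterium. Uptake has to be measured separately.

Similarly, abundant bacterial material in the colon wall suggests a leaky gut. Healthy African green monkeys nevertheless have plenty behind an intact lining, possibly because their immune cells retain it. Both readings may reflect where material ends up as well as the property under study.

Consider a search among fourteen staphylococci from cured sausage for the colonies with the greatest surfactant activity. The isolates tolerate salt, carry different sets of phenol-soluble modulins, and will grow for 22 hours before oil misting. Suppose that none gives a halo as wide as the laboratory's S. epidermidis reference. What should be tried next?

Here too the samples may distribute their material differently, and a score sensitive to location favours those that put it in view. Movement across agar can enlarge a halo as uptake or retention may raise those readings. The reference could simply have more mobile peptides, and abandoning the collection might waste its best isolate.

Try drop spreading, which needs no such movement. Halos can underrate staphylococci with highly active extracts, apparently because poorly soluble modulins remain near the colony. Vortex unsprayed colonies, including the reference, in 500 µL of water each. Measure 20 µL drops after one minute on Parafilm, against water and 1% SDS. A wide drop with a narrow halo suggests retained surfactant, so retest that isolate and report both values.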